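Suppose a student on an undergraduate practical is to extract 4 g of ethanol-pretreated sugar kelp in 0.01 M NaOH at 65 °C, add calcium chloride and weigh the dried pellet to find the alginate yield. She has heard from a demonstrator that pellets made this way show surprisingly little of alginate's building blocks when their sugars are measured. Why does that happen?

What happens, and why? Mannuronic acid measures about a twentieth of the pellet at most, and fucose exceeds it. Most likely, such weak alkali frees little alginate and calcium also collects fucoidan.

Is the weight therefore too high? Presumably, although uncounted guluronic acid and hydrolysis losses might conceal alginate. Some also escapes, precipitating later with ethanol.

What should she do? She should measure fucose and both uronic acids in washed pellets, unwashed pellets and supernatants, beside a known alginate. If pellets remain alginate-poor or alginate stays dissolved, she should first try calculating yield from both precipitates' recovery-corrected uronic acids.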